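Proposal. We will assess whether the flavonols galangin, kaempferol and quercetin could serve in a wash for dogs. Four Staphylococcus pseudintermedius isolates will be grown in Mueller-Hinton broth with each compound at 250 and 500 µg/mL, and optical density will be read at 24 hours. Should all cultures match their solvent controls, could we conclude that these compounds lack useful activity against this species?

Review. The inference runs downward from two large doses of barely soluble substances to all smaller ones. Yet materials that associate with themselves can show less of a property when concentrated. Structural biologists meet this when a folded protein clumps and loses the magnetic resonance signals of its core, appearing unfolded until it is diluted with mild detergent.

The concentrated samples here are the flavonol wells, and the property at risk is inhibition. The applicants could abandon a compound that works at a tenth of their dose.

In the related S. aureus, certain flavonols can inhibit within a narrow band, with growth resuming at two to four times the minimum inhibitory concentration (MIC). Clumping has not been shown to be responsible. Other flavonols behave conventionally, and laboratories' findings conflict, so a window in this species is a possibility that needs checking.

The proposed result would support only "no inhibition at 250 or 500 µg/mL after 24 hours; MIC not determined." I request a twofold series over 8–512 µg/mL for each compound and isolate, with uniform solvent and a cell-free blank at each concentration. Evaluate every well separately, and retain any compound reaching about 50% inhibition at any dose.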